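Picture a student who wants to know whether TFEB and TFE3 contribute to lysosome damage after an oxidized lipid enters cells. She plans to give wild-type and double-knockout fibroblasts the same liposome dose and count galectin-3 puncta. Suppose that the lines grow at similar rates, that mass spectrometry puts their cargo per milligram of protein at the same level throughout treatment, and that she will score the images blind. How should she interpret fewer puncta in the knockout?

She can take that result at face value. Trouble arises when a knockout holds less of the treatment, so that lighter exposure passes for resistance. Such shortfalls appear in some labs' hands and not in others, which is why you check the cargo in your own lines.

Her mass spectrometry does exactly that. Both lines carry equal amounts over the whole treatment, so a smaller load cannot account for less damage. She should keep the shared dose, include her usual vehicle controls, and read a weaker response as an effect after uptake.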